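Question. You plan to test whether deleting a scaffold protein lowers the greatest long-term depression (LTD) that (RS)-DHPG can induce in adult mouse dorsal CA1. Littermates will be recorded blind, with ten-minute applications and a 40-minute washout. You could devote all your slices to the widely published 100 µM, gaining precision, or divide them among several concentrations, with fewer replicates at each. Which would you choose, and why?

Model answer. The question concerns an upper limit, yet the first design samples a single dose chosen by convention. Wherever a response is still climbing with dose, its size reflects both how easily the system is driven and how far it can go. No amount of replication at that dose separates the two.

Here, a mutant that merely needs more agonist would show less LTD at a subsaturating concentration, and would be wrongly described as having lost capacity. There is good reason to fear this. In adult rat CA1, 100 µM gives only about half-maximal LTD, although it nearly saturates receptor assays. The dorsal EC50 is near 120 µM, and the largest effect takes about 1 mM. The discrepancy is unexplained, so in mice it remains a suspicion, which a concentration curve would settle.

I would therefore divide the slices. For each genotype, I would give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM, fit a Hill curve with its slope free, and compare maxima and EC50 values separately. Since millimolar selectivity is unestablished, I would confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression. I would claim a maximum only if 1 and 3 mM gave similar LTD and the fitted plateau was well constrained.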